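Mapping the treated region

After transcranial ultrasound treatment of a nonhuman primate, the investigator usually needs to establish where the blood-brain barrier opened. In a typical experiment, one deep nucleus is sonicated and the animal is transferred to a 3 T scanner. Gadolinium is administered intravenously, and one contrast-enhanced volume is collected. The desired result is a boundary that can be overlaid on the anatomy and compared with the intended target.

Boundaries drawn from routine sequences can err in either direction. MPRAGE may conceal weak enhancement within its strong tissue contrast. FLASH provides a more uniform background, but gadolinium-filled vessels remain bright and may be included as leakage.

The preferred sequence is therefore T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE). Its decisive property is that flowing blood loses signal over successive echoes, while stationary enhancing tissue remains bright.

Before contrast, obtain MPRAGE for alignment and any oxygenation or susceptibility measurements. Prescribe transverse SPACE with TR 700 ms, TE approximately 6.4 ms and 0.5 mm isotropic voxels covering 128 × 128 × 96 mm. Right-to-left phase encoding, prescan normalization and a 15-channel knee coil are suitable. Adopt the manufacturer's T1 defaults for train length, bandwidth and flip angles. Correct blurring with a shorter train and excessive noise with more averages.

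Administer 0.1 mmol/kg gadolinium, or 0.2 mL/kg of a 0.5 M solution. Openings remain detectable with injection roughly 2.5 hours after treatment. Determine the imaging delay from serial pilot scans, and standardize both intervals.

Following registration, delineate enhancement throughout the beam path. The skull can split an opening into fragments, and caudate openings frequently extend into the putamen. Require dark major vessels and an absence of similar contralateral foci. Review three orthogonal planes to exclude slow veins and choroid plexus.

Support for this choice is limited and qualitative, and findings across laboratories are inconsistent. Validate it locally by adding post-contrast gradient echo to early sessions, alternating the order because enhancement evolves. For each sequence, calculate contrast-to-noise as (target mean − mirrored mean) / noise standard deviation. FLASH remains an option when combined with baseline subtraction and a vessel mask. The outline describes extent only, and permeability or concentration requires dynamic imaging or T1 mapping.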